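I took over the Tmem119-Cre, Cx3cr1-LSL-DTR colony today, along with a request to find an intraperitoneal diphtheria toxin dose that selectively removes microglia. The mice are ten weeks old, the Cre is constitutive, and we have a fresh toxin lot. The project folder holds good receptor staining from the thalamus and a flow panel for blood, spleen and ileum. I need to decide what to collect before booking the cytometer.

First I must look up both drivers across the whole body and let that choose my tissues. Lung goes in regardless, since its interstitial macrophages express both and die at roughly a tenth of the dose that reduces microglia. If I simply escalated with the inherited panel, I would never see them go. That ratio is approximate, so I will test our lot at 0, 50, 150 and 500 ng. I will count microglia and interstitial macrophages, separately from alveolar cells, on days 1, 3 and 7, since recovery could conceal an early loss.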